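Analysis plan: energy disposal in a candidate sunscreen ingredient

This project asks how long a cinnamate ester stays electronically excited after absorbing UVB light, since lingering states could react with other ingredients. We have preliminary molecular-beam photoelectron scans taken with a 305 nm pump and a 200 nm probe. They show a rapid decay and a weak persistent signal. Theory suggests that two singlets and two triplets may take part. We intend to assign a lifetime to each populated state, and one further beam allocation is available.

Loss of signal will count as relaxation only after we establish which states the probe can detect. Ionization favours removing the promoted electron while leaving its hole intact. A state with a deep hole may therefore persist without giving signal, and a direct fit would make the ingredient appear to relax too quickly.

1. We will compute the leading configuration of all four states. Triplets will be calculated separately, and any without a low-lying singlet analogue will be flagged, since visible singlets cannot vouch for them.

2. We will remove the promoted electron from each configuration to find its correlated cation state, then evaluate the electron kinetic energy as eKE ≈ 6.2 eV − [E(correlated cation) − E(excited state)] at that excited state's geometry. Negative or marginal values mark possible blind spots. This calculation decides how we spend the allocation.

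3. Before the allocation, we will record broadband transient absorption in cyclohexane with 305 nm excitation, using magic-angle polarization, solvent subtraction and chirp correction.

4. If any state remains in doubt, we will request an extreme-ultraviolet probe and inspect high binding energies. Both experiments will sample the few-picosecond range densely.

5. We will fit separate spectral regions to sequential kinetics convolved with the instrument response, look for paired decays and rises, and compare product bands with calculated excited-state absorptions.

6. We will compare constants between techniques. An intermediate that builds up cannot be emptying too fast to observe under those conditions. Because vibrational cooling can imitate transfer, we will repeat in a second solvent and look for the same step in the gas.

Solution lifetimes will be reported separately, as they can differ from gas-phase values by an order of magnitude. Attributing a missing step to a deep hole will remain an inference unless ionization calculations or the higher-energy probe support it. If all channels are comfortably open, we will consider rapid decay or overlapping bands.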